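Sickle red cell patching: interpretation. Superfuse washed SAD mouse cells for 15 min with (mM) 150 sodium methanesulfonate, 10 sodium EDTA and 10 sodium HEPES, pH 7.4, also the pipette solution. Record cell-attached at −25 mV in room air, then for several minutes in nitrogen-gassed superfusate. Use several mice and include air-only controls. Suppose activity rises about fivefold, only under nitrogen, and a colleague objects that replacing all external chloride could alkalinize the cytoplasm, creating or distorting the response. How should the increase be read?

Let's follow the chloride first. When we remove it from the bath, it leaves the cell through band 3. To the extent that it exchanges for bicarbonate or hydroxyl equivalents rather than methanesulfonate, the cytoplasm becomes more alkaline. External HEPES cannot prevent that, so our colleague has a real mechanism, and the shift could be a few tenths of a pH unit or more.

Now we ask when it happens. Anion exchange is fast in red cells, and ours have had 15 minutes of superfusion before recording. Much of the shift should already be in the air baseline, and any continuing drift should appear in the air-only controls. To create the result, we need a further change tied to nitrogen. Room air supplies very little carbon dioxide for nitrogen to strip away. Haemoglobin does take up protons as it releases oxygen, but that small shift is part of deoxygenation in ordinary medium too, and is a poor candidate for a fivefold artefact.

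Next we follow the effect on haemoglobin. Alkalinity raises oxygen affinity and disfavours sickle polymer formation, so it would tend to weaken a polymer-driven response. It could also alter gating, which limits how far we can transfer the exact fold change to physiological conditions.

Finally, we follow the charge into our recording. The pipette offers sodium as its main permeant cation, with no chloride and essentially no free calcium. Inward events are therefore most plausibly sodium entry, although residual anion exit would have the same sign. A shifted resting potential would change their amplitude, but counting open probability largely separates that from activity.

We should read the increase as a real deoxygenation-induced rise in channel activity, consistent with a cation conductance, that needs neither external chloride nor external calcium. Alkalinization may modify its size but is unlikely to have created it. We would need a chloride-containing comparison only to claim that fivefold is also the physiological magnitude.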